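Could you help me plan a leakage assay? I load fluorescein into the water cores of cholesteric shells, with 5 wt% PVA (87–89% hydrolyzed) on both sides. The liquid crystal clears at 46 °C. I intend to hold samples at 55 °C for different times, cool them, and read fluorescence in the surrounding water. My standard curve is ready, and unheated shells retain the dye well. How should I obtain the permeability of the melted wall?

Shells in that PVA can survive melting yet burst seconds after cooling into the cholesteric phase, so your apparent leakage could mostly be rupture. Remake them with 5 wt% PVA of at least 98% hydrolysis in both aqueous phases, dissolved at 90–95 °C. Longer chains alone will not help. Support for this is qualitative and limited to one mixture family, so film a small sample through cooling and compare shell counts before and after. Fit release against holding time to estimate permeability only once those counts agree.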